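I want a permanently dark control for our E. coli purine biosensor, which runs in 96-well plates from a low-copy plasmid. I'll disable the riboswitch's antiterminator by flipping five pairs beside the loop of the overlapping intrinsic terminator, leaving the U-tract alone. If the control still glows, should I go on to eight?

Those bases are needed both for the fold you want gone and for the fold you want kept, and changes to shared parts seldom respect such intentions. A mutation used to stop the viral RNA-export protein Rev from self-associating also disrupts its nuclear localisation, so export fails for an unintended reason.

Your unintended casualty would be the terminator. Its leak would look like surviving antitermination, and going to eight would probably waste another round of cloning.

Try fewer. For reasons still unknown, four loop-end flips can leave a switch on even with pairing, GC content and U-tract preserved. Add flips singly from each end of the shared segment, expecting a window perhaps only two or three flips wide. Assay each terminator without the aptamer and upstream antiterminator strand. Choose the smallest mutant that matches wild-type termination there and keeps the complete sensor dark in both ligand conditions.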